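**Study guide: interpreting a negative**

An assay undercounts whenever its signal demands something that real activity need not supply.

Slimy colonies seem a fair guide to capsule production in E. coli. But sliminess probably depends on the polymer being shed, so a strong producer that keeps its capsule attached can look unremarkable and be ranked too low.

Cell death seems a fair guide to DNA cutting in fission yeast. Near a dispensable chromosome tip, however, cells can rebuild the end and survive, so an efficient nuclease looks idle. Both assays have a hidden second requirement.

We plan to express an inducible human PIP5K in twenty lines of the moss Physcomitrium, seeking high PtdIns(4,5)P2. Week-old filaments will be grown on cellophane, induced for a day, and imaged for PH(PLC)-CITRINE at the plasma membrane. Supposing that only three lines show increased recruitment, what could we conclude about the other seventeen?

| Case | Activity | Also required |
|---|---|---|
| Bacterium | Making capsule | Shedding it, probably |
| Yeast | Cutting DNA | Dying of the cut |
| Moss | Making lipid | Sensor binding to it |

The seventeen might therefore include the strongest producers. Unlike the yeast's escape, this sensor's failure has no established explanation, so there is no sure way to design around it.

In Arabidopsis roots, PH(PLC) can remain cytosolic through a massive, kinase-driven rise in PtdIns(4,5)P2. For moss that is only a suspicion, but it leaves the seventeen unclassified. Settle it by measuring lipids in all twenty and the parent, with at least three induced and three mock samples each, using ³²P labelling and thin-layer chromatography. Retain lines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise beyond the parent's response, whatever the images show. If the kinase is consuming its substrate, a PtdIns4P sensor should also weaken at the plasma membrane, which would be supporting evidence.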